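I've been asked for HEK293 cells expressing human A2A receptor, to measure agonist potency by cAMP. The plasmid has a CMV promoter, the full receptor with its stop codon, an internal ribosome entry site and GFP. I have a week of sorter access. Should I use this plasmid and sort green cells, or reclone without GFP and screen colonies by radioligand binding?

A sizeable marker follows a signalling protein, which makes me think about obstruction. Bulk tethered near a docking surface can keep partners away even when the protein looks healthy. A2A is vulnerable: a protein G/streptavidin-binding peptide cassette on its long tail lowers agonist potency about 20-fold, probably by impeding Gs, with antagonist affinity unchanged. The same cassette on the N-terminus leaves signalling normal.

That kind of interference needs a physical attachment, though. In my plasmid, translation ends at the receptor's own stop codon, and GFP starts afresh from the entry site. They are separate proteins, so the tail carries nothing.

Recloning would remove no obstacle. I'll transfect the plasmid as supplied, sort the green cells, expand stable lines and record the cAMP concentration-response curves in the ordinary way.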